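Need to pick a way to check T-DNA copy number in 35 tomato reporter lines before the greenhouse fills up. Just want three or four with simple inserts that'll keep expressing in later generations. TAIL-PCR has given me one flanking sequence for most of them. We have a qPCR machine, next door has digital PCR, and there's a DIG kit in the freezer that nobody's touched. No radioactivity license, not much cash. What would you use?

I'd use next door's digital PCR, which separates one copy from two more reliably than qPCR. One TAIL-PCR flank doesn't exclude other inserts.

- Duplex your selectable marker with a single-copy tomato reference, using about 20 ng of DNA digested outside both amplicons to separate tandem copies. A single-copy T0 gives a ratio near 0.5.
- Check the best expressers by PCR for an intact reporter and no vector backbone, favoring intergenic flanks.
- Keep six to eight lines, since single copies can still silence. Choose your finalists on 3:1 T1 segregation and steady expression in homozygotes, genotyped using your flanks.

If that's too expensive, screen by qPCR and send only the best ten next door. I'd save the DIG Southern for finalists with ambiguous structures, as optimizing it can take weeks.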